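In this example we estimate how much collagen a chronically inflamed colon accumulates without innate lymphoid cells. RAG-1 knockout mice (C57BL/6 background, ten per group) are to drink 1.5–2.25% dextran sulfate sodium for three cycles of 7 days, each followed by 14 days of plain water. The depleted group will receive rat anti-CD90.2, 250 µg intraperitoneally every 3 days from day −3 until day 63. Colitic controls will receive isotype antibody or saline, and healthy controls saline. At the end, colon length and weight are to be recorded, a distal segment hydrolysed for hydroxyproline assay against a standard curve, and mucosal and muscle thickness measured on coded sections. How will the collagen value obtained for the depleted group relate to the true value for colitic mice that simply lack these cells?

Let's put two mice on the board: one that simply lacks innate lymphoid cells, and ours, which has had nine weeks of anti-CD90.2. What else differs? CD90 is also found on some colonic fibroblasts and on enteric neurons, and isotype antibody doesn't bind them, so any damage there wouldn't cancel. Losing fibroblasts could lower collagen and look like an effect of lymphoid depletion.

For that to matter, though, we would need to remove or disable a substantial share of the collagen-producing cells. These antibodies deplete mainly through Fc-dependent clearance, which works much better on lymphocytes than on stromal cells anchored in matrix. CD90-negative fibroblasts would also remain, and repeated injury keeps stimulating repair. Normal colonic epithelium has little CD90, so direct barrier damage is less plausible still. We can't exclude a stromal effect, but a large one is not the likeliest outcome.

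Now we ask whether the target cells really stay away. Ordinary mice could raise antibodies against rat IgG and neutralise it well before day 63, but RAG-1 knockouts cannot. C57BL/6 mice carry the right allele, and dosing starts before injury and continues throughout. Some gut innate lymphoid cells express little CD90 and may survive. They would pull our value towards the isotype group, but only to the extent that those survivors influence collagen deposition.

We should therefore expect the depleted group's collagen to approximate the true value, with no large built-in bias in either direction. Hydrolysis and the standard curve treat all groups alike, so we can compare equal-length distal segments with the isotype group and use healthy mice to estimate accumulation. Counting residual lamina propria innate lymphoid cells with markers other than CD90 will tell us how closely our depletion approached true absence, particularly if collagen turns out unchanged.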